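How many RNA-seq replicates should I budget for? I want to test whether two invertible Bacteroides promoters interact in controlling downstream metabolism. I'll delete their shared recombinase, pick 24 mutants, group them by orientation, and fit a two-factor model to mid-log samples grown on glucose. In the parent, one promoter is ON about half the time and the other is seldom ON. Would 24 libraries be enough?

Best answer: Your group sizes are being left to whatever states the cells occupy when switching ends. Groups formed that way mirror the starting population, so an uncommon state may get no members at all. Here the two groups with the seldom-used promoter ON will probably be empty, and related mutants may all fall into a single group. No number of libraries can estimate an interaction without all four.

Get the strains before buying the libraries. Rather than picking more deletants, which tend to repeat the dominant orientations, transform or conjugate one with a replicating plasmid expressing the recombinase. That can remove the bias, although nobody has established why. Keep selection on until PCR shows both orientations of each promoter in quantity. Then cure the plasmid by passaging several separate cultures without antibiotic, which locks each cell again. Type the sensitive clones, about 30 for a 95% chance at a combination present at 10%, and more to get replicates. Sequence RNA from at least three independent, verified plasmid-free isolates per combination.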